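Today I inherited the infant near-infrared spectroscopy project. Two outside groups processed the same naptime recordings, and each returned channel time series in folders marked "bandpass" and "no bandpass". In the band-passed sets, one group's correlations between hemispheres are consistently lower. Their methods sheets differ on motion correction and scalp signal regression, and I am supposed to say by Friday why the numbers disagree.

First I'll subtract each group's two versions, infant by infant. If the largest absolute difference is zero, their filter option did nothing. Power spectra will then tell me whether both copies or neither lost power above the stated upper cutoff.

Ranking items on the methods sheets would assume that every step ran. Yet in the ABIDE fMRI release, NIAK's "filtered" series duplicate its unfiltered ones, while the other three pipelines really are band-passed.

Then I'll put both groups' verified unfiltered data through one filter and remeasure the gap. Only what survives needs another explanation.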